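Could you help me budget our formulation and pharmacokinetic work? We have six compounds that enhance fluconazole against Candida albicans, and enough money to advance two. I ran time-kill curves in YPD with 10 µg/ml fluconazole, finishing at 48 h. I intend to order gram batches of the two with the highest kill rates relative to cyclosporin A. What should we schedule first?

Schedule a 72 h time-kill run of all six before ordering. Cyclosporin A combinations can kill quickly and then regrow, so your fastest pair may not give lasting killing.

Start near 10⁵ CFU/ml and plate washed cells daily on drug-free agar, even from apparently cleared cultures. Advance the two with the greatest log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h), looking for at least three logs. Candidates below detection are tied, so try lower doses to separate them. Then fund the exposure work, because killing in broth does not establish efficacy in animals.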